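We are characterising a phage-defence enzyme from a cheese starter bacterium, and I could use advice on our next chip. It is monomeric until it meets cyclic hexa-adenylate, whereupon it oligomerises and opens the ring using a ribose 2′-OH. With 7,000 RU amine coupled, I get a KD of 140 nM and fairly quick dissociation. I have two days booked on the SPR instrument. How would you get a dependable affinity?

Most people would first repeat the run on another heavily loaded chip to get error bars. That could reproduce a large bias very precisely. Packed monomers can join up and open the ring, and your quick dissociation may largely be products washing away. Spend the time varying density instead.

Beforehand, obtain the fully 2′-fluoro ligand and confirm by HPLC that it survives your enzyme.

On day one, couple six surfaces, halving the protein from 1 µM to about 30 nM. Check that each should give a readable signal, using Rmax = immobilised RU × ligand mass/protein mass.

On day two, run both ligands everywhere in single-cycle mode, starting with threefold steps from about 0.1 to 200 nM, 120 s injections and 600 s dissociation. Plot KD against loading. If the natural ligand's value drops and levels off near a constant analogue value, that level is your affinity. Without a plateau, give an upper bound and use the analogue as a surrogate, noting that fluorination may alter binding. If the analogue shifts too, investigate mass transport or avidity.

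There is little evidence across enzymes, so let your own plot establish the size of the bias.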